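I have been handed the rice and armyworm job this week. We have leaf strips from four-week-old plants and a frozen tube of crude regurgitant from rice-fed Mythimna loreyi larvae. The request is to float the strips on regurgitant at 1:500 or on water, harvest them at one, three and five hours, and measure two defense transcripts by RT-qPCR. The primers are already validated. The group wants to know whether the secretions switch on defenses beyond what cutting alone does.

My first question is whether the regurgitant needs cleaning up. I would dialyze it if I were following H2O2 in these strips with luminol, because crude M. loreyi secretions suppress that light even at 1:500 and can conceal the whole burst.

But I am measuring transcripts in purified RNA. There is no luminol reaction to suppress, and crude secretions work for gene expression. Dialysis could also cost me small elicitors, such as fatty acid conjugates, when the question concerns the whole secretion. I will use the tube as supplied.

1. I will cut strips from several plants, divide each plant's strips among treatments and harvest times, and rest them on water overnight. Each plant is one biological replicate.
2. I will add 2 µL of regurgitant per 1 mL of final volume. Controls get the same amount of water and the same handling.
3. At each harvest, I will blot both sets and freeze them in liquid nitrogen. The matching water samples account for cutting and time of day.
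4. I will extract RNA, remove genomic DNA, check quality, and reverse-transcribe equal amounts.
5. I will run both targets and the reference genes, with no-template and no-reverse-transcriptase controls, and confirm that the references stay stable.
6. For each sample, I will calculate ΔCt as the target Ct minus the mean reference Ct. Subtracting the ΔCt of the same plant's water sample at that time gives ΔΔCt. With efficiencies near 100%, the fold change is 2^(−ΔΔCt).
7. I will calculate means and confidence intervals across plants on the ΔΔCt scale, then convert them for plotting.

A consistent rise over water will mean that the secretions induce these genes beyond the effect of cutting. The request can go ahead as written.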